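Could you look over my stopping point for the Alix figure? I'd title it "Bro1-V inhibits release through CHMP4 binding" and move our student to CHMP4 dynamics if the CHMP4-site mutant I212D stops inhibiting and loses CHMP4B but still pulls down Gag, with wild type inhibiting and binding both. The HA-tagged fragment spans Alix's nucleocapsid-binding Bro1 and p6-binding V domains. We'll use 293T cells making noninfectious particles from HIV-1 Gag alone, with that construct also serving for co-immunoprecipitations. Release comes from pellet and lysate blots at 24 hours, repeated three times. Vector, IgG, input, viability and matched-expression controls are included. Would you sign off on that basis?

Once expressed, the fragment has two ways to hold Gag. Its Bro1 domain can associate with nucleocapsid, and its V domain can bind p6. Without viral protease, both sites stay on the same Gag molecule, in the cell and throughout lysis and washing. Either contact may therefore be enough to bring Gag down on the HA beads.

Now follow I212D through the same steps. The substitution lies in Bro1, and ideally removes only the CHMP4 contact. If it also disturbs that domain more broadly, the fragment could lose CHMP4B and nucleocapsid binding together while its V domain folds normally and holds p6. It might then stop inhibiting because it no longer engages nucleocapsid, yet give exactly the blots you propose to accept. The targeted nature of the mutation makes the clean interpretation plausible, but the Gag pull-down is your evidence that the defect is selective, and it can succeed without the mutated domain working at all. The reverse problem, lost p6 binding hidden by nucleocapsid, is less likely because the V domain is unaltered.

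The other controls do their jobs. Matched expression excludes a mutant that is simply scarce, viability addresses release falling because cells are dying, and lysate blots separate reduced release from reduced Gag production. Vector, IgG and input controls establish the baseline and the specificity of recovery. None reveals which part of Gag is being held, and three repeats would reproduce the same ambiguity.

I would hold the sign-off for one further co-immunoprecipitation, comparing wild-type and I212D fragments against Gag with its Alix-binding YPXL motif in p6 disabled, so that recovery depends on Bro1. If both recover it comparably above background, and your other predictions hold, use the title and move the student to CHMP4 dynamics. If only wild type does, the mutation affects both interactions, and you need a more selective CHMP4-site mutant first. If neither does, the test cannot vouch for Bro1, and the title should say only that I212D abolishes inhibition and CHMP4B binding.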